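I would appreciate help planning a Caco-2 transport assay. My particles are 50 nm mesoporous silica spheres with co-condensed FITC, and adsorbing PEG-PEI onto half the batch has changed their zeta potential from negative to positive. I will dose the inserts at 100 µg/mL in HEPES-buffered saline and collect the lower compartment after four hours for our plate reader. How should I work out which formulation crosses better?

Build the assay around digested samples, because your coated spheres may be about 20 times dimmer than the bare ones in neutral buffer. The charge reversal suggests brighter fluorescein, yet a direct reading could hide even a large improvement in transport. That estimate has a narrow evidence base, so begin by checking it.

1. Take bare spheres through the coating incubation and washes without polymer, saving both sets of supernatants to check for dye loss. At matched silica concentration and gain, determine R = (coated − blank)/(bare − blank).
2. Make two standard series in transport medium, one from each dosing suspension.
3. Adjust samples, standards and blanks to 1 M NaOH and leave them rocking overnight. The silica dissolves, freeing the dye into the same alkaline conditions and making it easier to detect.
4. Excite at about 490 nm and collect at 520 nm. Compute (signal − blank)/slope from the appropriate series, then compare the fractions of dose transported.

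This measures total label. Before attributing a faint signal in the lower compartment to intact spheres, confirm their presence independently.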